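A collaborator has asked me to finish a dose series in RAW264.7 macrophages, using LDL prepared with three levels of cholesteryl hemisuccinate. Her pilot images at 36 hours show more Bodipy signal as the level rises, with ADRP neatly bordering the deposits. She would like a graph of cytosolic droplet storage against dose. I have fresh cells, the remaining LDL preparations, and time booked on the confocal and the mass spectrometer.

Her graph depends on where that lipid is. Hemisuccinate-loaded macrophages can show persuasive ADRP borders around material that other evidence locates in endolysosomes. A rising ring count might therefore reflect increasing trapping. I must examine the bordered deposits for a lysosomal membrane first.

I will repeat the 36-hour loading, adding acetylated LDL for genuine droplets and native LDL for background. Serum stays in, or native LDL will load the cells heavily too. I will measure viability at every dose because the hemiester is toxic.

Next I will label LAMP-2, ADRP and Bodipy on the same coverslip. The deciding measurement is a line profile across each deposit in one confocal plane. If LAMP-2 peaks flank the lipid, I will assign it to an endolysosome regardless of ADRP. I will fix the ring threshold where the acetylated LDL droplets score negative.

Only ADRP-positive objects without LAMP-2 rings go on her droplet graph. Cell by cell, I will divide the summed volume of each class by total Bodipy volume, showing double-positive and unresolved classes on their own. Large size hints at trapping but cannot decide it.

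Then I want independent support. I will compare the cholesteryl linoleate-to-oleate ratio with our input LDL and controls. Trapped esters should stay linoleate-rich, while re-esterification should push the ratio down, probably below one. After 96 hours without particles, droplets should be substantially depleted and trapped deposits should remain. Electron microscopy should show a bilayer around dense contents for endolysosomes, and only a monolayer for droplets.

I should not presume the answer. Support comes from high doses of one compound in one line, with the markers stained separately, and results elsewhere are mixed. I will check every dose. Her pilot images can only be labeled "ADRP-decorated neutral lipid structures," unassigned but likely endolysosomal.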